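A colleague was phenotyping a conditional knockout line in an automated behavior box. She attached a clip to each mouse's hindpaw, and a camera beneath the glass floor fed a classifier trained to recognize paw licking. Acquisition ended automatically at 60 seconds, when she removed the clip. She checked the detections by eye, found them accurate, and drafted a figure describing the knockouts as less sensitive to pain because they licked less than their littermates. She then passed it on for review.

The figure may have the phenotype backward. The classifier assigns the same zero to a comfortable mouse and to one vigorously shaking its clipped paw. Because shaking can take over as the response grows, accurate lick detection cannot establish the direction of the effect.

She should first annotate shaking onsets and offsets in the existing footage and present seconds and bouts beside those for licking. A scatterplot with one point per mouse will help show whether the low lickers are heavy shakers. This check matters because competition between the behaviors has not been directly demonstrated.

The automatic cutoff also discarded the recovery period, when sensitized mice keep licking and controls soon quit. New sessions should include an unstimulated baseline and a fixed stretch of about five minutes after unclipping. Extra shaking with persistent licking afterward would indicate a heightened response in the knockouts. Her original description holds only if no other pain behavior replaces the lost licking and the line has no motor deficit. A second sustained stimulus should then confirm the direction.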